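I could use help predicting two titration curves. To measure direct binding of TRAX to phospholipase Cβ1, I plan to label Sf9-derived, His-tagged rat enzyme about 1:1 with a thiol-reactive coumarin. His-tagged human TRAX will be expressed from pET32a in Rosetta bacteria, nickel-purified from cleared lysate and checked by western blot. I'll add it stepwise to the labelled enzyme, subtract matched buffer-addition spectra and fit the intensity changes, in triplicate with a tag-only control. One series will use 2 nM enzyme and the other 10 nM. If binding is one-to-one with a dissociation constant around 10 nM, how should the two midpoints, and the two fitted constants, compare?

Your horizontal axis is total TRAX added, so the first question is how much reaches the cuvette able to bind. Insoluble protein stays in the pellet, but nickel purification can retain contaminants and soluble misfolded protein, and a western establishes neither purity nor folding. If only half your nominal TRAX were competent, both midpoints would double. Wholesale unfolding is less likely for a soluble thioredoxin fusion, and saturable nanomolar binding absent from the tag-only control would argue against it. A stained gel and size-exclusion trace would help secure the absolute constant.

In the cuvette, some protein could stick to the walls, particularly at 2 nM enzyme. Your buffer-addition series should account for dilution, bleaching and steady enzyme loss, while the tag control covers effects of the fusion partner. With stable baselines, these are unlikely to dominate.

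The remaining TRAX is either free or bound, and the bound share matters at these concentrations. At half saturation, free TRAX equals the dissociation constant and bound TRAX equals half the enzyme concentration. The midpoint in total TRAX is their sum.

You should therefore expect midpoints of about 11 nM with 2 nM enzyme and 15 nM with 10 nM enzyme. Fit with the quadratic one-to-one equation, titrating to roughly 200 nM, and both series should return about 10 nM. A simple hyperbola would instead give apparent constants near 11 and 15 nM. That modest shift is expected from ligand depletion, and the two curves may look quite similar once normalised.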